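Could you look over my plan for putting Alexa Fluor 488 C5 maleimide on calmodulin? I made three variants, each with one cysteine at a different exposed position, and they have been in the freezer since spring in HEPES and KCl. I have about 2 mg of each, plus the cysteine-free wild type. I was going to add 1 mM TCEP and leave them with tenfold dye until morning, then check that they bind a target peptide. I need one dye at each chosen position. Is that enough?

Your plan could yield bright, active calmodulin with dye in the wrong places. Engineered cysteines can form disulfide dimers during storage, and some resist TCEP. Given all night, maleimide reacts with lysines instead, and the product may still pass your binding test. The most valuable change is to confirm reduction before adding dye.

1. For each variant, run untreated, TCEP-treated and DTT-treated aliquots on nonreducing SDS-PAGE. Begin with 10 mM DTT for 30 minutes at room temperature. Look for a band at twice the monomer mass, and vary concentration and time if it persists. Evidence for TCEP resistance is narrow, coming from cytochrome b5, and the cause is unknown. You can keep TCEP wherever your gel shows that it works.

2. Reduce each batch under conditions that left essentially all monomer.

3. Desalt thoroughly into pH 7.4 buffer, since leftover DTT destroys maleimide. Continue at once so the cysteines have little time to reoxidize.

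4. Add a fivefold molar excess of dye for two hours at room temperature, then remove the free dye. Take your wild type through the same procedure, and expect it to stay almost unlabeled.

5. Calculate dye concentration as A493 divided by 72,000 M⁻¹ cm⁻¹ and by the path length in centimeters. Aim for about one dye per protein. If you get much less, revisit reduction and desalting instead of adding dye or time. A fluorescent dimer that splits with DTT means dye has attached somewhere other than the cysteine.

6. Digest with trypsin and run tandem mass spectrometry. Search for +698.099 Da and the hydrolyzed adduct at +716.110 Da on cysteine, lysine and the amino terminus. An intact mass cannot distinguish these locations.

Move on to peptide binding once the cysteine is the only residue carrying dye.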